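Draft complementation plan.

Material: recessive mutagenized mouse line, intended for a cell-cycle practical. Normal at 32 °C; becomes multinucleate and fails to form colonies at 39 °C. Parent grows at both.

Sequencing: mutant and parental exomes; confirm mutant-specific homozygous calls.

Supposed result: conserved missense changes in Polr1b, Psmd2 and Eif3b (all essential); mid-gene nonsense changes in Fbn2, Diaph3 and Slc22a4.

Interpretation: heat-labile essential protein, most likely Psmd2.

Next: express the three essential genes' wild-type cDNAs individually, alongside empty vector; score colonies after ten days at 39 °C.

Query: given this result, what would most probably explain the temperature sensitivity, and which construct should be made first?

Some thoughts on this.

A missense change in an essential protein is the classic source of temperature sensitivity, so your shortlist is understandable. But the observation is that the cells fail at 39 °C, which need not mean that a mutant protein unfolds there. A protein could be absent at both temperatures and become indispensable only in the warmer culture. The parent's growth would not distinguish these cases, so the nonsense alleles stay in contention.

Multinucleation is the most informative clue, because it suggests that cells keep growing and replicating their nuclei but fail to divide. Defective Polr1b or Eif3b should mainly limit ribosome production or translation and slow growth. Psmd2 is more credible, since proteolysis controls mitosis, although I would expect arrest and death to be more prominent than multinucleation.

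Among the truncated genes, Fbn2 encodes an extracellular matrix protein and Slc22a4 a transporter, neither an obvious fit. Diaph3 encodes the formin mDia2, which builds actin filaments for the contractile ring, and its loss can cause exactly this kind of cytokinesis failure. A homozygous stop midway through would probably trigger transcript decay or remove the intact actin assembly domain.

Could cells lacking it really divide normally at 32 °C? Other formins might provide enough activity there, yet fall short when heat changes the dynamics and mechanics of the furrow. That part is inference, but it fits the phenotype better than the three missense candidates. Your current panel could return three negatives without ever testing it.

I think the most probable explanation is loss of Diaph3 exposing a temperature-sensitive step in cytokinesis, clearly ahead of Psmd2 though unproven until rescue. Make wild-type Diaph3 cDNA first. Keep expression modest, since excess formin can disturb actin, and score multinucleation alongside colonies at 39 °C against empty vector.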